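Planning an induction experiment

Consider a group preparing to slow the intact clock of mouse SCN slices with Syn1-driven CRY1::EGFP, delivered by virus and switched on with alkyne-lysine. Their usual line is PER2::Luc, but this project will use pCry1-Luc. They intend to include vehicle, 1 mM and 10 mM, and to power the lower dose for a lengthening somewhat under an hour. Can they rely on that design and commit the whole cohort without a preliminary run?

The design is a sound start, but it still needs a pilot. Keeping 1 mM is right: it lengthens pCry1-Luc period by about an hour, although it leaves PER2::Luc unchanged. At 10 mM, expect one and a half to two hours in pCry1-Luc and a little over one in PER2::Luc. This gap could reflect the reporter, genetic background or the amount of CRY1 made, so it cannot be treated as a fixed property of the mice.

Run both lines side by side with a single virus batch under all three conditions. Add spare slices at 10 mM, where some pCry1-Luc rhythms damp too much to yield a period. Record each slice's period change and its CRY1::EGFP signal at a fixed time after induction, since the signal climbs for days.

If the lines differ at matched signal, calibrate them separately. If they agree only once signal is matched, set each line's dose by expression. If they agree at equal doses, in a pilot precise enough to reveal a gap, apply no correction. Then size the main cohort from the measured pCry1-Luc response.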